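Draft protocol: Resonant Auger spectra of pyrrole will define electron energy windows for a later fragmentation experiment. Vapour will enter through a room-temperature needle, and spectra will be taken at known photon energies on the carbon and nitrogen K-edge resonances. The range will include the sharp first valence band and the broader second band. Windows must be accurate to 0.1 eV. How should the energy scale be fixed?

Comments: Any internal standard here undergoes the very excitation being studied. Such a standard can keep its energy yet lose the appearance by which it is found.

The first band's origin is tempting, but nuclear motion after core excitation can hide it. Choosing a vibrationally excited neighbour would lower the binding energies, so fragments would seem to form too easily. Use the band whose envelope survives best, even if it is broader.

1. Calibrate a direct spectrum on its adiabatic origin.
2. Overlay the isolated one-hole bands on it at matched resolution, for every photon energy.
3. At each edge, select the least altered band that retains a measurable peak.
4. Read that same peak's binding energy, BE_ref, from the direct spectrum.
5. Measure its resonant position, KE_ref, and add (hν − BE_ref) − KE_ref to that spectrum's kinetic energies before setting windows.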